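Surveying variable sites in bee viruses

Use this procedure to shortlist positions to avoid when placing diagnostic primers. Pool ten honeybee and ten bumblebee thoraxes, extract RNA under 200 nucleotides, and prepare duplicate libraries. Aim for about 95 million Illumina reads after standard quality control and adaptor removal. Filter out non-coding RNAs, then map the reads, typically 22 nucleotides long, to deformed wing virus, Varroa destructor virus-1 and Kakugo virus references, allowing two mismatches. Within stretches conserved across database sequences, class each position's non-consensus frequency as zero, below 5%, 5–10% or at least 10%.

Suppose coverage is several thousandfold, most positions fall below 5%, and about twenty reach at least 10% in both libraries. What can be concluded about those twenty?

The first consideration is whether base-calling errors could make invariant positions look variable. After quality filtering, Illumina substitution errors run at roughly 0.1–1% per base, so they could explain much of the class below 5%. At 3,000-fold coverage, however, that means about 3–30 erroneous reads, whereas a 10% variant needs 300. Error would have to be at least ten times its usual level at the same positions in both libraries. Context-dependent errors can recur, but are unlikely to reach that level across overlapping reads from both strands.

Small RNAs can also acquire untemplated nucleotides at their 3′ ends, which would reproduce between libraries. These would matter only where one heavily tailed read species dominates a position. An occasional site might arise this way, and would be recognisable because its mismatches sit only at read ends.

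Reads from the three related viruses may also map to one another's references, and the pool mixes two hosts. This obscures which virus or bee carries a variant, but matters little here. The stretches were chosen for conservation, and a real difference can impair a primer whichever lineage carries it.

The twenty positions are therefore best read as real, common sequence variation in the pooled viral population, and they belong on the list to avoid, especially beneath a primer's 3′ end. Their frequencies are approximate because small RNA recovery is sequence dependent, and they do not establish variation within any one bee or virus.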